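Engineered materials often do more than their labels say, and the surplus gets read as a result.

The yeast plasmid pESC-LEU includes a transfer RNA gene beside its selection marker. This reportedly hinders insertion of a light-activated cross-linker into proteins, possibly by competing with the insertion machinery. Real protein contacts can then go undetected.

The production strain Bacillus subtilis WB800N retains old vector DNA. Incoming plasmids can recombine with it, giving resistant colonies that contain no free plasmid. One background thus fakes failure and the other success, both through features nobody chose them for.

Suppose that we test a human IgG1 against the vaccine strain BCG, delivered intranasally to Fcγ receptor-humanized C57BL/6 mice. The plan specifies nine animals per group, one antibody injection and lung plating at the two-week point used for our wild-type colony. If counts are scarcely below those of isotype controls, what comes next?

Here too a modified stock is presumed normal in an unchecked respect, so its behaviour could be scored against the antibody. The mouse stands where the plasmid did, and its early handling of bacteria is the possible extra. With M. tuberculosis, untreated humanized mice can have lower lung counts than wild-type mice at two weeks, catching up by four. Whether BCG behaves likewise needs checking, but low controls could hide protection. Unlike the stray DNA, this trait has no known cause to remove, so work around it by timing.

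1. Compare untreated mice of both strains at two, three and four weeks, using one inoculum and seven or eight animals per strain and time.
2. Select the earliest date with similar, readily countable burdens. If day 14 already qualifies, investigate the antibody instead.
3. If the tuberculosis pattern holds, give 50 μg intraperitoneally on days −1 and 10, and harvest near day 21.
4. Check anti-human titers against baseline. In the tuberculosis model they rise only at four to five weeks.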